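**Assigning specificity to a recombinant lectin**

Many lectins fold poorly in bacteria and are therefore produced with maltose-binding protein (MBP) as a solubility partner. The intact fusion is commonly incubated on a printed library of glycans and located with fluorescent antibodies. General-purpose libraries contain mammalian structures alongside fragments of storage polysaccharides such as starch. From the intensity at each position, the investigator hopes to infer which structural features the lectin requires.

Taken at face value, such a scan credits the lectin with its tag's ligands, namely malto-oligosaccharides and sometimes isomalto-oligosaccharides. The error can outlast blocking with 10 mM maltose. Despite exceeding its Kd about ten-thousandfold, maltose may fail to displace MBP from immobilized maltotriose and higher oligomers.

The better competitor is maltotriose, whose affinity is approximately sixfold higher. Equilibrate the fusion for 15 minutes with **10 mM maltotriose** in a pH 7.4 binding buffer, and maintain that level through binding and detection. Keep **1 mM maltotriose** in the three washes, of which only the first two contain 0.01% Tween-20.

Because no titration underpins these amounts, each screen needs equimolar tag-only controls with identical detection. Maltodextrin fluorescence should be present without competitor and lost with it. Residual signal calls for less protein or more sugar during washing. A glycan is assigned to the lectin when every replicate binds the fusion and none binds the blocked tag.

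One blind spot remains. Maltotriose can also inhibit true glucose-binding lectins, so examining that specificity requires removing or replacing MBP.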